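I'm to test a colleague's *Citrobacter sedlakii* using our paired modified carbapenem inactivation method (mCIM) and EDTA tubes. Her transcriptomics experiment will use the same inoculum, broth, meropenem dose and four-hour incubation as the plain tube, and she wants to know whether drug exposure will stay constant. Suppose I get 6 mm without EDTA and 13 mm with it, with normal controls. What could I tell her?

This assay crowds live cells together, which can amplify minor activity and let growth suppression masquerade as enzyme inhibition. This species can consequently resemble a metallo-β-lactamase producer while carrying only its serine enzyme SED-1, although EDTA's role is uncertain.

That may well happen in my tubes. To mislead me, however, it needs me to name an enzyme class or extrapolate to fewer cells. She is asking only whether meropenem lasts under the very conditions I'm testing. Drug destroyed by a weak enzyme in a dense culture is still gone, and her culture contains no EDTA.

I'd read the 6 mm zone in the usual way, as inactivation, and tell her that exposure won't stay constant over four hours.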